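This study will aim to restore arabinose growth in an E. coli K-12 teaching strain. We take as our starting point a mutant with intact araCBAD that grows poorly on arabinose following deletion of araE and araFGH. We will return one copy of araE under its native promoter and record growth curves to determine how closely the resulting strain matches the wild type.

Added araE causes prolonged, variable lags in Pseudomonas taiwanensis carrying XylE and a xylose isomerase pathway, where uptake already suffices and araCBAD alone works. Laboratories' findings on that effect differ, so each host warrants a direct check. Our mutant's defect comes from removing uptake, which makes restoring a transporter appropriate. We will estimate lag and growth rate on arabinose for three complemented clones, three uncomplemented clones and the wild type, scoring movement toward wild-type values as rescue. Complementation with araE will proceed as designed.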